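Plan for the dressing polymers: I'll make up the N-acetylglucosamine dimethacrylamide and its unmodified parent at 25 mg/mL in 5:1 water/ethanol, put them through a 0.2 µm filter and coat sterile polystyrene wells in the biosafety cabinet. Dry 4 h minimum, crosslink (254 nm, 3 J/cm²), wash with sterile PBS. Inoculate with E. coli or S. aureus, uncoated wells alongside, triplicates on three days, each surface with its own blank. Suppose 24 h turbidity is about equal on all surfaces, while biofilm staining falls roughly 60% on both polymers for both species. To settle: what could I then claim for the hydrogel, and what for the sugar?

A hydrogel differs from bare polystyrene in how much stain it holds, so I would first ask whether the background really cancels. Your surface-specific blanks cover that, provided they go through the same incubation and washes. To manufacture a 60% fall, the gel would need a large background that dropped substantially only in inoculated wells, and similarly with both species, which is unlikely.

The surfaces also differ during rinsing. Bacteria washing off an intact gel more easily is part of the effect you want, whereas the gel peeling away with its biofilm would mislead you. Crosslinking and prewashing make that less likely, and loss on this scale should be apparent when you inspect the wells.

Only the coated wells receive polymer and extra handling, so they could carry contaminants. However, filtration, cabinet handling and 3 J/cm² of germicidal UV leave little chance of that, and growth would show in the blanks.

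You could claim that both hydrogel coatings reduce retained biofilm biomass by roughly 60% relative to polystyrene at 24 hours, for the tested strains of both species, without detectably reducing planktonic growth at that endpoint. This supports an antifouling effect, most plausibly through weaker attachment to a hydrated surface, and gives no evidence of killing. For the sugar, you could claim no detectable added benefit in this assay. The parent performs equally well, so the effect belongs to the shared hydrogel, and the N-acetylglucosamine modification simply preserves it.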